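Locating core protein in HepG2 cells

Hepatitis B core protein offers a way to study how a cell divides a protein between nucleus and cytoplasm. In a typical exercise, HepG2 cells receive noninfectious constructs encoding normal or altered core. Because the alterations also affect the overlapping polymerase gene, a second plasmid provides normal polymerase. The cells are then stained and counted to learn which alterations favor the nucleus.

Begin with less than one-fifth as much polymerase plasmid as core plasmid by mass, such as 100 ng with 900 ng. Dosing for full complementation can hide nuclear accumulation, since added polymerase tends to retain core in the cytoplasm. This guide rests on limited Huh7 experience, so check it in HepG2 by reducing polymerase to zero at a fixed core dose. Normal core can itself be nuclear, particularly early or when scarce. Measure its distribution with the dose, timing and antibody used for the variants, and confirm similar expression by Western blotting.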